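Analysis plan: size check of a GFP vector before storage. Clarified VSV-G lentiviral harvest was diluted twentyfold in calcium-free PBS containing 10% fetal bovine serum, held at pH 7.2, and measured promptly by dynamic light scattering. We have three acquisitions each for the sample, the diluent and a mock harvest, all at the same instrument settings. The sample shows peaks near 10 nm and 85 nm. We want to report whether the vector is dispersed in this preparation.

VSV-G vectors can form clusters of 400-500 nm when serum protein is scarce relative to virus, as happens after purification into plain PBS. Here, dilute harvest sits in 10% serum, so serum per virion is abundant and that cause is absent. We will use the standard analysis, averaging the acquisitions and comparing correlation curves and histograms with the controls. We will assign the 10 nm peak to free protein and the 85 nm peak to dispersed vector overlapping serum particles. The report will describe the preparation as dispersed.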